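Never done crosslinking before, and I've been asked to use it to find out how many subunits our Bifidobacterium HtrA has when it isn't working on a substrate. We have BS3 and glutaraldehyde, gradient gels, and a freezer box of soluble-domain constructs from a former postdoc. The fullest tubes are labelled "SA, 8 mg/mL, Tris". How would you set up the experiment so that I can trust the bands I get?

I'd run a BS3 titration on wild type. "SA" probably means the catalytic serine is mutated to alanine, which could give you convincing bands for the wrong state. Inactive HtrAs often copurify with trapped substrates that drive larger assemblies, and the mutation itself may favour assembly, so even refolded SA needs a wild-type control. Confirm the construct, then find wild type or revert the mutation. Check that it is full length and cleaves beta-casein, look for passengers on an overloaded gel, and use SA only if it matches by SEC.

Tris quenches both crosslinkers, so run that SEC in 20 mM HEPES pH 7.5, 150 mM NaCl. Treat protein at 0.2 mg/mL with 0, 0.1, 0.25, 0.5, 1 and 2 mM freshly dissolved BS3, warming the vial before opening. After 30 minutes at room temperature, quench with 50 mM Tris for 15 minutes and load about 2 µg per lane.

A trimer should give a ladder of one, two and three subunits that stops there as BS3 increases, but some Gram-positive HtrA soluble domains are monomers, so one band may be right. Count rungs, since crosslinked proteins migrate oddly. Repeat at 0.05 and 0.8 mg/mL, and include a known oligomer and a sample denatured in SDS before crosslinking, which should stay monomeric.

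Trust an endpoint that survives dilution and agrees with SEC, ideally SEC-MALS. If SEC suggests an oligomer but BS3 barely works, try 0.01 to 0.05% glutaraldehyde for five minutes.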